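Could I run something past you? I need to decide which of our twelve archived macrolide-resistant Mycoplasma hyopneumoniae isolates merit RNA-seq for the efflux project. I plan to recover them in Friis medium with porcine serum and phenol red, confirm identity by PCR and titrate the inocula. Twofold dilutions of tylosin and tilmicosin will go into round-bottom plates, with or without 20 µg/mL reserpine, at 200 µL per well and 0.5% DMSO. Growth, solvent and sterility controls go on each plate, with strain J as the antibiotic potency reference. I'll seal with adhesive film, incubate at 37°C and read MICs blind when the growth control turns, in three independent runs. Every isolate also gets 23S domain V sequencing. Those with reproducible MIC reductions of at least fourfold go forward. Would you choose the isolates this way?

A colour-change MIC records whether the organisms have produced enough acid by the time the plate is read. Anything that slows growth or metabolism can therefore resemble increased antibiotic sensitivity, which matters when a second compound is added.

Several possible problems are already covered. Sealing limits the evaporation and gas exchange that could shift phenol red during a long incubation, and sterility wells reveal drift. Titration limits inoculum effects, while the solvent control addresses DMSO. Target mutations could explain much of the resistance, but domain V sequencing will identify the usual ones, and their presence does not exclude additional efflux. Serum may bind some reserpine, and some pumps are insensitive to it, so a negative result cannot rule out efflux. That limitation is tolerable when the purpose is to prioritize isolates.

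The unresolved issue is what reserpine does by itself. At 20 µg/mL, roughly 33 µM, this lipophilic compound could disturb the exposed membrane of a slow-growing organism with no cell wall. None of the listed controls contains reserpine without antibiotic. If it delays acidification, the combination wells will be behind when the untreated control turns, and partially inhibited cultures will be scored as fully inhibited. That could produce a fourfold reduction with both macrolides in every run, without any effect on efflux. Strain J cannot settle the matter, because archived isolates may differ in both growth rate and reserpine tolerance. The screen could thus select the frailest isolates for RNA-seq.

The selection scheme is reasonable with one addition: include reserpine-only wells for every isolate on each plate, at the same inoculum and DMSO concentration, and accept a fourfold reduction only when those wells turn in step with the solvent control. Where they lag, the result remains uninterpretable until repeated at a concentration that causes no delay. Whether this dose actually slows these isolates is uncertain, but it is fairly clear that the present controls could not reliably expose that risk.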